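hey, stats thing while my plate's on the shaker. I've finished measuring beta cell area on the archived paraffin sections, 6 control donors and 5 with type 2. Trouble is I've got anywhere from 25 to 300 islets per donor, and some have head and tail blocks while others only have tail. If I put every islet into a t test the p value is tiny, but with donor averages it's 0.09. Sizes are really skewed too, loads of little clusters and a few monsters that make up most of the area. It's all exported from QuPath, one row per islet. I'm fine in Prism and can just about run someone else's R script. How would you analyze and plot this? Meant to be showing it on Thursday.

Use the donor as your n, so 6 versus 5. The tiny p value comes from treating islets from one person as independent. Make tail the main comparison, since everyone has it, and show head separately.

I'd use percent beta cell area as the main outcome: sum each donor's insulin positive area and divide by the total tissue area examined. You may need to export the tissue annotations from QuPath too. Keep the monsters, since they hold most of the beta cells. Run Welch's t test in Prism and report the difference with its 95% confidence interval.

For islet size, apply one minimum size cutoff throughout, log the areas, average within each donor and compare those eleven values. The R alternative, using lmerTest, is lmer(log(area) ~ group + region + (1|donor/block), data = d). That lets you include the head blocks, but it can wait until after Thursday.

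Show percent area with one dot per donor, then a SuperPlot with faint individual islets on a log axis and donor geometric means on top. Check the biggest objects against the images first, in case QuPath merged neighbors.

If p stays around 0.09, show it with the effect size and say that eleven donors leave the difference uncertain. Settle on the main outcome before rerunning anything.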